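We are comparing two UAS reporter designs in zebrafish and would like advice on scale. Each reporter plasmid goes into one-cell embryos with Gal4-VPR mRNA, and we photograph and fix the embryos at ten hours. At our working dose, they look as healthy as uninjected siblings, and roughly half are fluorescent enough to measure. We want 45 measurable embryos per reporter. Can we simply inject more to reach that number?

A hasty verdict against Gal4-VPR would have you rebuilding reporters for no benefit. Its severe lethality arises with sustained, widespread expression over days, as when Tol2 integrates a ubiquitin-driven copy. Your driver is supplied as mRNA, which decays, and your embryos are healthy at the ten-hour endpoint.

Go ahead and scale up. Dividing 45 by one half gives 90 embryos, so inject about 110 per reporter for a margin. Split each clutch between the two designs, and keep the mRNA dose and camera settings identical.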